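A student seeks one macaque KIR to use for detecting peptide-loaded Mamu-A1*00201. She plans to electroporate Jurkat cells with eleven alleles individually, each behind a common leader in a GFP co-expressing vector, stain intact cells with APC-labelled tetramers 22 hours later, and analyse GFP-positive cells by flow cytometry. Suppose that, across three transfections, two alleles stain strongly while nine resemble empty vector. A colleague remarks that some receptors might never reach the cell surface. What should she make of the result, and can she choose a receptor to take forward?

The colleague's point concerns what GFP actually reports. It shows that a cell received and expressed the vector, but not that the KIR folded and reached the membrane. A common leader removes one source of variation, yet differences in the mature protein can still cause retention, and activating KIRs may depend on adaptors that Jurkat cells supply poorly. It is therefore quite possible that some of the nine negatives could bind but were never displayed. That would matter greatly for a map of binding specificity. It cannot undermine the two positives, however, because failure to reach the surface would not produce strong staining of intact cells.

The risk that could affect her choice is staining unrelated to the introduced receptor, through dead cells or an endogenous binding partner. This would have to occur selectively with the same two alleles in three transfections, while sparing empty vector and nine related constructs. That is unlikely, particularly as Jurkat cells essentially lack CD8.

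She can conclude that two receptors reach the surface and bind the tested Mamu-A1*00201 tetramers, and can take either forward, preferably the one with the better signal over background at matched GFP intensity. The other nine should be recorded as showing no detectable staining in this system, with surface expression unverified. Resolving them with an extracellular tag is unnecessary for her goal. Because KIR binding depends on the peptide, the chosen receptor is established as a detector for the complexes tested, and any other peptide would need its own check.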